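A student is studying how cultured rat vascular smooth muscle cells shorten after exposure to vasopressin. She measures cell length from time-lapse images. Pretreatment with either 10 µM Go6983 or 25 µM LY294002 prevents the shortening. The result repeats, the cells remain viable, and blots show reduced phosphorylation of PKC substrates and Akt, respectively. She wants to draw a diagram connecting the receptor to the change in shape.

**1. Can she draw PKC and PI3K as required?**

Not yet. Two drugs aimed at different kinases can stop a response through one shared off-target. Both of hers reportedly affect L-type calcium channels, which supply calcium for smooth muscle contraction. A channel effect would repeat reliably and leave the cells alive. Her blots would also look the same, because a drug can inhibit its kinase while stopping the response somewhere else.

**2. What should her next experiment contain?**

She should list each drug's off-targets at her working concentration and look for overlap. The most valuable addition is an unrelated inhibitor for each kinase, such as wortmannin at up to 1 µM for PI3K and a peptide inhibitor covering the relevant PKC isoforms. If wells are short, she should study fewer pathways. Any drug that spares shortening must be shown to have worked throughout. Wortmannin decays in medium, so she should replenish it and check phospho-Akt.

Alongside these, she should block the channel with nifedipine and, separately, diltiazem. She should titrate every drug with and without vasopressin, suspecting an off-target if stopping shortening takes much more drug than inhibiting the kinase.

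She should also apply activators alone, including PMA, and probe the receptor's canonical phospholipase C pathway. Activators test sufficiency rather than necessity, and PMA misses atypical PKCs. Finally, separately scoring a vasopressin-responsive gene can show whether receptor signalling survives when shortening is blocked.

**3. How should she interpret the outcome?**

A kinase enters the diagram only when independent perturbations agree. If wortmannin suppresses phospho-Akt but spares shortening, the LY294002 effect is probably off-target. With one inhibitor, she can report only sensitivity to that drug.

Channel blockers have their own off-targets at high doses. The channel explanation therefore stays provisional until she knocks the channel down and measures whether her kinase inhibitors reduce calcium entry.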